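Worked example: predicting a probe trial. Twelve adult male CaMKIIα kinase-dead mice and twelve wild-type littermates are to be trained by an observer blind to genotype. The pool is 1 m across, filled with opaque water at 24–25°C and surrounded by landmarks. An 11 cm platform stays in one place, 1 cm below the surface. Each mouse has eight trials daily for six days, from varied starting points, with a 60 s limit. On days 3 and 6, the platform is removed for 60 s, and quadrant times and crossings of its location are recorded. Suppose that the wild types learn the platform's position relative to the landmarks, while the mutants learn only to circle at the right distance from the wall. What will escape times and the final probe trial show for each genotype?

Escape times will fall in both genotypes, but the mutants will probably level off at longer times. In the final probe, wild types will spend well over 15 of the 60 seconds in the target quadrant and repeatedly cross the platform site. Mutants will average about 15 seconds per quadrant and cross that site no more often than the equivalent sites in other quadrants.

Wild types improve because landmarks let them swim directly to the platform from any start. Mutants improve because circling at the correct radius eventually brings them into contact with it. Once the platform is removed, that ring carries them through all four quadrants equally, so the probe separates the strategies better than escape times do.

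Could poorer swimming, motivation or eyesight alter this prediction? Mice that learn an effective circling route can swim and will work to escape, and slower swimming would reduce crossings without erasing a quadrant preference. Eyesight bears on why a mouse might adopt circling, but that strategy produces the same evenly spread search whatever its cause.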